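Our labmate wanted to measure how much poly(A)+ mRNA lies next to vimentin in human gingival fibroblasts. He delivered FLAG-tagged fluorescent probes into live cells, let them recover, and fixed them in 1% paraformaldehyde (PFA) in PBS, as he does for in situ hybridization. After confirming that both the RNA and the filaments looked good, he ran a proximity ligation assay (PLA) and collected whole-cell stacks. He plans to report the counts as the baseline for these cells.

His baseline may be too low. PFA can give less mRNA–vimentin PLA signal than methanol and acetone while both stains look unchanged, so his visual check cannot settle the matter. Switching to BRB80 buffer is no remedy. His probes had already hybridized, which frees him to fix for vimentin.

After 15 minutes of recovery in growth medium, he should apply methanol for 10 minutes and acetone for 2 minutes, conventionally undiluted at −20 °C, and wash three times in PBS. He should run his PFA protocol alongside, image about 30 cells per fixative, and repeat the experiment. For each cell, he should divide puncta by RNA probe volume and calculate the percentage of that volume overlapping PLA signal.

Each fixative needs two controls. Untagged probes should give about 0.2% overlap or less, and 6 mM acrylamide for 4 hours should nearly abolish the signal. He should keep the preparation with the most specific signal, provided probe volume and filaments are preserved. Methanol is the likely choice, but the evidence is narrow, so he must measure the gain himself.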